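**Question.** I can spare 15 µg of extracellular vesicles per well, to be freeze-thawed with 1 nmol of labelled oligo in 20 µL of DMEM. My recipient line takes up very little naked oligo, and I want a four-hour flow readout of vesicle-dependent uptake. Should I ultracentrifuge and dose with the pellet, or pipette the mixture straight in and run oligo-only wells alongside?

**Best answer.** Most people would worry about free oligo swamping the readout, but your line's weak uptake makes that a background you can measure.

I'd look harder at the step that keeps one fraction and bins the rest. A filter selects for whatever passes its test, and some of your target may fail it. The genome program FALCON-Phase, for instance, trims sequence ends that don't align between the two parental copies, so real genes can seem to be missing.

Your test would be coming back in a tiny pellet. Cargo that fails goes the way of those trimmed ends, and you would read its absence as failed delivery.

Take the second route. Even one ultracentrifugation of a 15 µg loaded prep can wipe out almost all the vesicle-associated fluorescence. The vesicles themselves are probably being lost, although leakage may contribute, so don't spin unless you have verified recovery. Add all 20 µL to about 100,000 cells, making 250 µL with medium containing vesicle-depleted serum. That gives 4 µM total oligo, so give your oligo-only wells 4 µM in the same buffer. Wash the cells at four hours, subtract the oligo-only fluorescence, and report the percentage of positive cells too.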